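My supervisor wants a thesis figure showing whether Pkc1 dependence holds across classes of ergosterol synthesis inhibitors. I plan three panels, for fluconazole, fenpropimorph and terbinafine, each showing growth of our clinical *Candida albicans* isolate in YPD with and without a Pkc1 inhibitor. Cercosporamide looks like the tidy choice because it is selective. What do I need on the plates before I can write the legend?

The terbinafine panel needs staurosporine, or I could end up drawing a class difference that isn't there. In one clinical isolate in YPD, cercosporamide strengthens fluconazole and fenpropimorph yet fails with terbinafine. Staurosporine strengthens all three, and laboratory strains lacking *PKC1* are hypersensitive to terbinafine until the gene is restored.

I can't assume that our isolate splits the same way, so I'll cross each antifungal with vehicle, cercosporamide and staurosporine on one plate. For the third panel I'll start from 2 µg/mL terbinafine, 37.5 ng/mL staurosporine and 100 µg/mL cercosporamide, checking that each alone spares most growth. After 48 hours at 30°C I'll read OD600. Every bar will show growth with the antifungal divided by growth without it under the same inhibitor, so toxicity won't pass for sensitization.

Because staurosporine hits many kinases, writing "requires Pkc1" would take deletion and restoration in our own isolate. If only staurosporine lowers the terbinafine bar, I'll display both inhibitors and write that the staurosporine result supports a role for Pkc1.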